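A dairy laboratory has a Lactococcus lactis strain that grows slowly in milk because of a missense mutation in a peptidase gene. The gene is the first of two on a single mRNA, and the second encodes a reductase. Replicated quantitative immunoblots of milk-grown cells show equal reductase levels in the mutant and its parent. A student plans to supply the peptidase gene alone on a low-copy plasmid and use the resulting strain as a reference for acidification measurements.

**1. When would a rescue construct need both genes?**

It should carry both when a mutation in their shared message lowers both proteins, or when that possibility has not been checked. Even a single base change can alter RNA stability or translation. Replacing only the named gene could then restore growth partly while leaving a second deficiency in the reference strain.

**2. Does that concern apply to this mutant?**

It does not. The reductase has been measured in this very mutant, in the medium that will be used, and its level matches the parent's. That is direct evidence that the allele spares it, which an intact reading frame alone could not provide. The peptidase-only plasmid is appropriate.

**3. What should the student do next?**

The student should introduce the plasmid into the mutant and put the empty vector into both mutant and parent. All three strains should be inoculated into milk at equal density, with replicate cultures followed for growth and pH. If the complemented strain matches the parent carrying empty vector, it can serve as the reference.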